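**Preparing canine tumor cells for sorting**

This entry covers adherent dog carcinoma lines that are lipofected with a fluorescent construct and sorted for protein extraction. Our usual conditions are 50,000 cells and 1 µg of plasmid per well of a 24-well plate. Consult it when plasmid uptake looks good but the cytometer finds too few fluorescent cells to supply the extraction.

1. Check for interferon induction with canine-specific primers, comparing transfected and lipid-only wells. Cells that react to DNA may suppress its expression, so extra plasmid can be counterproductive.
2. Test 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate. This is the essential step, because a responsive line may give substantially more positives on tenfold less DNA.
3. Keep Lipofectamine LTX at 2.75 µL in all wells. The aim is to lower the DNA load alone, and cutting lipid could cost delivery.
4. Add no empty vector, since it is also foreign DNA and may provoke the same response.
5. At 24 and 48 hours, calculate viable cells × positive fraction, and check that brightness permits gating. Percentages alone hide cell loss.
6. Use the least DNA that keeps this yield on its plateau, as more adds nothing to the sort.
7. Repeat before booking the sorter. The approach rests on human PC-3 cells and its immune mechanism is unproven, so each dog line needs its own confirmation.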